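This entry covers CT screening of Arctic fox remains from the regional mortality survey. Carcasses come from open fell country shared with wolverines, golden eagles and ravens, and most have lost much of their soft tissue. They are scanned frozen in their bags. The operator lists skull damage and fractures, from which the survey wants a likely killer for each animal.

A quick reading of "skull intact, ribs severed" can mislabel an eagle kill as a mammal's.

1. Open the mouth by hand, photograph any feathers and have them identified. Feathers bitten from an attacker can outlast the wounds, and CT may miss them.
2. Skin the nape and shoulders, because talon punctures that bled establish eagle predation even with an undamaged skull.
3. Treat severed ribs as feeding damage, which eagles also cause.
4. Log eagle feathers in the mouth, with no other killer indicated, as probable eagle predation. This sign is unvalidated, so check field records.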